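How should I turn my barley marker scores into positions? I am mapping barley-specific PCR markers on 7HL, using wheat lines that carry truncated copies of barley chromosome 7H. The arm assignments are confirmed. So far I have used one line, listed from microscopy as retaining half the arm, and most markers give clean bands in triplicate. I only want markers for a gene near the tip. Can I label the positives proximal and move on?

Not yet. The listed breakpoint tells you how long the chromosome looked, but PCR detects barley sequence anywhere in the nucleus. If part of the lost end survives elsewhere, some of the markers you want will amplify and you will throw them away. Triplicates only repeat that result, and arm controls cannot reveal it.

There is a precedent in wheat. Line 1AL6 nominally breaks at 0.56, yet retains some markers missing from 1AL3, which breaks at 0.61. Bins on that arm should therefore come from 1AL3 and 1AL1. The evidence is limited and the mechanism unconfirmed, so it gives no estimate of the risk in your line. You can check that yourself.

1. Score every marker on several independent 7HL deletions. Add several known distal markers spread along the arm, because a single control could fall outside a retained piece.
2. Order the lines by breakpoint and check that the losses nest. This is the step that matters most. A marker absent from a line retaining three quarters of the arm must also be absent from yours and from every shorter one.
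3. Repeat any exceptions. If one line reproducibly breaks the order for several markers, stop using its breakpoint as a boundary and look in its records for other chromosome aberrations.
4. Assign bins from the consistent lines. Each marker lies between the break of the longest arm that lacks it and that of the shortest arm that has it. Markers present in all go in the most proximal bin, and markers absent from all go in the most distal.
5. Compare the bins with barley linkage positions or syntenic gene order, expecting broad rather than perfect agreement.

For now, your negatives support a distal position, provided the reactions worked. Record the positives as "7HL, bin unresolved" and keep them as candidates. If your line nests properly with the others, the ordinary reading is fine and you can call them proximal.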